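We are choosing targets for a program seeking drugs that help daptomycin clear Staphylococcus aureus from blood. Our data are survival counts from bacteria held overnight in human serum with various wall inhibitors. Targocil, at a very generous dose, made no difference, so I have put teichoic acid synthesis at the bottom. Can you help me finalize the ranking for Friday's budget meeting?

Leave that pathway unranked until you know it was inhibited. Despite its broth potency, targocil can let D-alanylated teichoic acid accumulate in serum even at 128 µg/ml.

Repeat with that export inhibitor and, separately, the first-step inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml). These can prevent accumulation, though support is limited to one strain background. Measure polymer and D-alanine from equal cell numbers, then calculate (inhibitor − broth)/(serum − broth). Rank using only sublethal treatments that score near zero on both. Even those test only the added polymer, because the original material remains.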